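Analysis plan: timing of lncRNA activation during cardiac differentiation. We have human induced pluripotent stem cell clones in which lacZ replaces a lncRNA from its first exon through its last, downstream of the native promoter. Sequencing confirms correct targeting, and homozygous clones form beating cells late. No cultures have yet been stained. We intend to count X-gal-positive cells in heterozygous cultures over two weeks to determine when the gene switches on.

Counts will be interpreted only after this allele is validated. A replacement beginning in exon 1 can cause a phenotype yet fail to report, so neither delayed beating nor correct targeting shows that unstained cells have the gene switched off. Direct evidence comes only from mouse Hotair, and many such reporters work, so we will test ours.

1. We will record the breakpoints and accept published staining as precedent only if it comes from the same design.
2. A pilot will stain heterozygous cultures, parental cells and proven lacZ cells for up to 24 hours. "No specific staining" will be an allowed score.
3. We will assay endogenous RNA by in situ hybridization in parental cultures on matching days. If the patterns agree, counting will proceed.
4. If RNA is present and the positive control stains but heterozygotes are blank, we will suspect the allele and determine onset from RNA or a validated exon 2 reporter. The full deletion will remain our null.
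5. If RNA is also absent, we will try other days or induction conditions.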